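**Record depth imbalance before rarefying IgA-seq data**

In 16S sequencing of sorted human fecal bacteria, the overall IgA Index profile varies with the imbalance in raw reads between a sample's IgA+ and IgA− fractions, even after both are rarefied equally. Rarefying alone therefore does not guarantee comparable samples. The size and direction of the association are uncertain, but your best bet is to record the imbalance and include it as a covariate.

This is not a like-for-like comparison, because samples with different imbalances come from different donors and may also differ in batch and IgA coating. The cause is unknown. Denoising may remove more rare variants from shallower libraries, or fractions with little DNA may yield both fewer reads and more contaminants.

The following analysis is workable, though the adjustment has not been shown to improve accuracy.

1. Before rarefying, record each sample's imbalance, for example as rel_depth = log2(IgA+ reads / IgA− reads). Plot it by group and batch. If groups barely overlap, report their comparison as confounded.

2. Rarefy, for example to 5,000 reads. Add a pseudocount of 0.0000001 to each taxon's relative abundances, pos and neg, and calculate index = −(log pos − log neg) / (log pos + log neg). Drop taxa absent from at least 75% of samples in any batch.

3. Test rel_depth and batch by PERMANOVA on Euclidean distances between index profiles. Expect the index to vary by batch too, and do not count on ComBat or percentile normalization to remove that difference.

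4. Fit each taxon with index ~ group + rel_depth + batch + site + age + sex, and control the false discovery rate. Refit without rel_depth to see which conclusions depend on it, since adjustment could also remove real coating differences.

5. Bootstrap the hits and confirm that their direction agrees across batches.

If a conclusion depends on the adjustment, take deep, balanced pairs, thin one fraction's raw reads to your observed imbalances while staying above the rarefaction depth, and rerun everything from denoising onward. If the index shifts beyond repeat-rarefaction noise, first try equalizing reads before denoising and see whether the shift disappears; otherwise, examine batch, biomass, blanks and IgA+ percentage before trusting the adjustment.

The association holds for flow-sorted stool from young children, with V4 MiSeq sequencing, DADA2 and the settings in step 2. Look for it before relying on rarefaction alone with other populations, sorting methods or pipelines. The usual analysis without a depth term remains reasonable when paired depths are similar throughout.

By default, keep the raw read counts, model imbalance alongside batch, and report results with and without the depth term.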